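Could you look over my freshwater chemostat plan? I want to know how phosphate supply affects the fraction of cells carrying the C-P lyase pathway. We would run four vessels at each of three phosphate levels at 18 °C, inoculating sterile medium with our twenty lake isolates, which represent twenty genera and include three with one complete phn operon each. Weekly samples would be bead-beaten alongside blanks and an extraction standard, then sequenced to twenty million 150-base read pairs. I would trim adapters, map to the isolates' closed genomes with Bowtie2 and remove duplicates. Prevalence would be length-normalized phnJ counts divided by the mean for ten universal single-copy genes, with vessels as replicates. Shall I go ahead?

Your defined community removes most of the ways a phnJ ratio could change without the carriers changing. In a lake sample, divergent sequences might escape mapping, copy number might vary, or phnJ might sit in an incomplete pathway. Here every genome is closed, each carrier has one complete operon, and separate genera should be distinct enough for paired reads to map with little ambiguity. Dividing by single-copy genes also stops shifts in average genome size from looking like shifts in prevalence.

Depth looks sufficient. Assuming genomes of around four megabases, you will have roughly 1,500-fold combined coverage, so carriers at one percent would still give about fifteen-fold coverage of phnJ. Variation between vessels will probably exceed counting noise, and you are right to use vessels as the replicates.

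Chromosome replication could inflate genes near the origin, but at steady state with a common dilution rate, the persisting suspended populations grow at the same rate across treatments. I would expect that bias to be small, and it would be visible in the genome-wide coverage you already get. Unequal lysis or chromosome copies per cell could offset the absolute fraction somewhat, though they seem unlikely to manufacture a large trend among the same bead-beaten isolates. Your blanks and extraction standard cover contamination and failed recovery.

Carriers might also prosper at low phosphate because of better phosphate uptake or some other trait of those three isolates. That would matter for a claim that C-P lyase causes their advantage. You are asking how supply changes the fraction carrying the pathway, however, and that change would be real whichever trait drove it.

Yes, go ahead as planned.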